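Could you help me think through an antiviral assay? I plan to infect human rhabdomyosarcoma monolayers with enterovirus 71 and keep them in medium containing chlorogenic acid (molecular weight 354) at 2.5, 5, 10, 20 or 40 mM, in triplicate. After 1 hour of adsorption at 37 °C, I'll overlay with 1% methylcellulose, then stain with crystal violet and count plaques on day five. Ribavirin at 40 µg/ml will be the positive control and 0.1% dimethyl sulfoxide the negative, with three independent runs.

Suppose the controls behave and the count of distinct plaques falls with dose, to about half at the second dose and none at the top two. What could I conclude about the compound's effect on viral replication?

I'll start by converting the doses. At a molecular weight of 354, 2.5–40 mM is about 0.9–14 mg/ml, and the apparent half-effect dose of 5 mM is 1.8 mg/ml. Ribavirin at 40 µg/ml is about 0.16 mM, so the top dose is roughly 250 times that. Could the cells tolerate this for five days?

Chlorogenic acid is a carboxylic acid, and typical media contain about 25–45 mM bicarbonate. Unless neutralised, the top two doses would consume roughly half to all of that buffer. Neutralising wouldn't remove the second problem: its catechol oxidises in medium over hours, producing peroxide and reactive quinones. Converting just 1% of a 20 mM dose could yield around 200 µM peroxide, enough to injure many cell lines. I'd expect stress at a few millimolar and extensive damage at the top doses, well before plaques develop.

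That matters because a plaque is a hole in a living monolayer. Sick cells make less virus, and a dead or detached sheet shows no distinct plaques at all. Countable plaques at 5 mM would mean that cells remain, but not that they are healthy. Neither ribavirin nor the solvent control tests this.

I also wonder what those wells would really contain. Delivering 40 mM in 0.1% dimethyl sulfoxide needs an impossible 40 M stock, so either the compound is dissolved directly or the solvent control doesn't match. I'd check whether µM or µg/ml was intended.

So I couldn't conclude that replication is specifically inhibited. Toxicity is the likeliest explanation, and I'd expect the plaque-free wells to stain faintly or be bare. I'd expose uninfected monolayers to every dose for five days under the same overlay, checking pH, staining and cell counts, since this compound can reduce tetrazolium dyes directly. Then I'd repeat at roughly 1–300 µM, crediting only plaque reduction well below the toxic concentration.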